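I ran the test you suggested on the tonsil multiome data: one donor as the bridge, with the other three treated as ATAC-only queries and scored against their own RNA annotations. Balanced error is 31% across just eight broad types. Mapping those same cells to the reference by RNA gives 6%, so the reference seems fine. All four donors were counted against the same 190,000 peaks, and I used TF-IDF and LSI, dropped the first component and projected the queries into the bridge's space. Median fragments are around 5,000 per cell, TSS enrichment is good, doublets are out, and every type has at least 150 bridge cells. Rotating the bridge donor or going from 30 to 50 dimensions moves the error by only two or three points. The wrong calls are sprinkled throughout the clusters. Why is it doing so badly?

My best bet is that the peak matrix is too sparse for matching individual cells. At 5,000 fragments over 190,000 peaks, each cell samples only a percent or two of the features, so its position is imprecise even when the clusters are right. That fits the scattered errors and the indifference to donor and dimensions.

First, keep the bridge but use gene activity as its ATAC input, since pooling by gene can remove enough noise to outweigh losing distal enhancers. Count fragments over the gene body plus 2 kb upstream, normalize bridge and queries identically, recompute the bridge's reduction and project the queries into it. The gain isn't certain in tonsil, so repeat your donor rotation and compare balanced errors.

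Next, cluster each query on its own ATAC data, fairly finely, give each cluster its majority predicted label and rescore. If the error collapses, you have both the diagnosis and a usable annotation. Averaging prediction scores over 20 to 30 ATAC neighbours is a gentler alternative. Also plot error by fragment quartile within each type, since a steep fall with depth supports sparsity.

The mapping may also add avoidable error. To test it, train a class-weighted logistic regression on the bridge's LSI coordinates and RNA labels, then apply it to the projected queries. If it does much better on the same features, the bridge's anchoring steps are losing information, and you can simply use the classifier. If it works in cross-validation but fails on the queries, check that the projection reuses the bridge's IDF weights, loadings and scaling. A mistake there would survive rotating donors.

If these all do badly, try more targeted features. LSI captures the largest sources of variation, which needn't be those separating your types. Select a few hundred to a thousand marker peaks per type from bridge pseudobulks and classify on depth-corrected scores for those sets, such as chromVAR deviations. Keep the query donors out of that selection.

Look at the confusion matrix too, because balanced error weights all eight types equally, and two failing types could contribute 25 points. In tonsil I'd check naive versus memory B cells and the T subsets. If they separate only when pooled, report them at cluster level or merge them. More sequencing is worthwhile only if error falls with depth and duplication is still low.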